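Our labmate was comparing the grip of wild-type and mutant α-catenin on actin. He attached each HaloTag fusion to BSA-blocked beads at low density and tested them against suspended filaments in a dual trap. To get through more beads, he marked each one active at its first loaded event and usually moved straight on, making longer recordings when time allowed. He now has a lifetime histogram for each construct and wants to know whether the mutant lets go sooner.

He should stay on each bead until it has had a fair chance to bind again, and accept only those with two or more separate loaded events. A first event does not establish covalent attachment. Some beads never bind afterward, probably because the catenin was adsorbed to the BSA and the pull removed it. Anchor failure adds to the rupture rate, so a mutant that adsorbs more readily could appear to grip less well. Moving on early gives these events extra weight in his histograms.

For each construct, he needs ligand-free beads that are blocked, exposed to the full fusion, washed and assayed in parallel. The frequency of this artifact is unknown, so he must measure it. If those beads qualify, he should improve the washes or raise the cutoff.

His abbreviated recordings need repeating. At one event per minute, six minutes of confirmed contact misses under 2% of real molecules. Beads still giving just one event belong in the total tested, listed separately. He can then compare lifetimes using beads with tens of events, all ending in one step.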